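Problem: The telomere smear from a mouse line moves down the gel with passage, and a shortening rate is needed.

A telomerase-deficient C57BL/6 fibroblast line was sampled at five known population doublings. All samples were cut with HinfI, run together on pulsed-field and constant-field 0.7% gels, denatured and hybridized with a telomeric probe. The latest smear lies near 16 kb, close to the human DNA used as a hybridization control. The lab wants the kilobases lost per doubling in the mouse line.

A mouse HinfI terminal fragment contains roughly 10 kb of subtelomeric DNA in addition to its repeats. That DNA must be subtracted when you want an absolute repeat length or a comparison with human cells, whose fragments carry only a few extra kilobases. It can be estimated by regressing mean fragment length on telomeric signal across equally loaded lanes and extrapolating to zero signal.

Here you want a difference in kilobases within one line cut with one enzyme. Every passage carries the same subtelomeric length, so it cancels, and the human lane does not enter the calculation. Use the ordinary analysis.

1. Take an unsaturated image of each gel, and use its ladder to convert migration distance to length.

2. Divide each mouse lane into slices covering the whole smear. Subtract background to obtain the intensity ODᵢ at each length Lᵢ.

3. Calculate each lane's mean fragment length as M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

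4. Inspect the late passages on the constant-field gel for fragments below about 5 kb. Pulsed-field analysis can miss these, which would understate the loss. Compare passages within a gel that captures their smears.

5. Plot M against population doublings. If the points follow a straight line, fit it and take the negative of the slope as the loss per doubling. If they curve, give rates for separate intervals.

6. Report the rate with its confidence interval, along with the strain, the enzyme and the individual means, labeled as terminal restriction fragment lengths.

Subtracting a constant from all five means would lower the plotted line without changing its slope, so the rate from the raw means stands.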